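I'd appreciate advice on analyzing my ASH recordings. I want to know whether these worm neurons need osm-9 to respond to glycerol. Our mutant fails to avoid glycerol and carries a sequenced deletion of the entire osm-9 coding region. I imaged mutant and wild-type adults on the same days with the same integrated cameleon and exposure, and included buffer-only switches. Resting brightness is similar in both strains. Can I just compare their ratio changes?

Your traces arise when calcium binds cameleon and increases energy transfer from CFP to YFP. If the response needs OSM-9, removing the protein should reduce that ratio change.

Such comparisons can mislead when the mutation affects only a promoter, since behavior may fail while the neuron retains some gene function. A true null must then be imaged too. Your strain has no osm-9 coding region, so it already is that null. Its normal brightness also means that your exposure can stay as it is.

Go ahead with the two strains. Subtract background from each channel, take YFP/CFP, and calculate (Rf − R0)/R0, with R0 just before glycerol and Rf during the response. Choose the window from wild-type traces and apply it to everyone, giving any removal response its own window. Compare genotypes using one value per animal per window, and check the buffer switches for artifacts.

A loss clearly beyond the noise supports a requirement for osm-9. Rescue in ASH would test whether the gene acts in that cell.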